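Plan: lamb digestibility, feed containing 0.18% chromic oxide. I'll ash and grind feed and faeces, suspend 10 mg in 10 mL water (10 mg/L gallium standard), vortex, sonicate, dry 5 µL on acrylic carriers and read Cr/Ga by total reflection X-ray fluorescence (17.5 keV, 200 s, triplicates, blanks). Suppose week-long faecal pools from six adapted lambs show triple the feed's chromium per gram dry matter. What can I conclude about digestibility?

The instrument counts chromium fluorescence near 5.4 keV, whatever its chemical form. Feed with 0.18% chromic oxide contains about 1.2 g chromium per kilogram, whereas unmarked feed would typically contain a few milligrams at most. Neighbouring manganese and iron lines are resolved, and vanadium, which does overlap, is far too scarce to matter. Without the marker, there would be almost no peak.

Acrylic could give a different scatter background or deposit shape from quartz. However, assuming roughly 5–10% ash, each feed spot holds around 60–120 ng chromium, far above detection limits. Blanks reveal carrier contamination, water does not attack acrylic, and gallium corrects most variation in deposit geometry. Any remaining proportional bias shared by feed and faeces cancels.

Dissolved gallium cannot correct for settling of chromic oxide or absorption within coarse grains, either of which could hide chromium unequally in the two ashes. Yet shifting digestibility by five percentage points would require a recovery mismatch of roughly 15%. Ground, freshly dispersed ash in equal deposits of only 5 µg makes a smaller difference more likely.

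With both concentrations expressed per gram of original dry matter, apparent dry matter digestibility is 1 − 1/3, or about 67%. This assumes near-complete faecal recovery of the marker, which is reasonable for adapted lambs and week-long pools.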